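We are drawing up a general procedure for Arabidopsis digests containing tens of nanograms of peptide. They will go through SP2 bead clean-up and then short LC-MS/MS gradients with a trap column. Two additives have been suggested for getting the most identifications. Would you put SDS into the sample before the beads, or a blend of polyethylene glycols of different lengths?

Nanogram input combined with a trap column is just where the PEG blend pays off. At 0.01–0.1%, it turns SP2's usual loss into a gain. Around 10 ng, expect about a tenth more identifications than unprocessed digest with 0.1% PEG, but slightly fewer with 0.1% SDS. More SDS won't rescue that: at this input on a short gradient, 1% widens peaks and loses roughly three quarters of identifications.

Combine PEG 200, 400, 600, 3000, 4000 and 8000 equally in a 2% aqueous stock. Prepare 15 µL samples at 0, 0.01 and 0.1%, and hold back some unprocessed digest. Each clean-up takes 6 µL of 50 µg/µL beads and 399 µL acetonitrile, followed by two washes with 500 µL acetonitrile and two elutions with 54 µL of 2% acetonitrile. Every final vial should contain 0.001% PEG 20,000.

Confirm that counts and signal exceed both controls while peaks stay narrow, then standardise on the smallest PEG dose that achieves the whole gain.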